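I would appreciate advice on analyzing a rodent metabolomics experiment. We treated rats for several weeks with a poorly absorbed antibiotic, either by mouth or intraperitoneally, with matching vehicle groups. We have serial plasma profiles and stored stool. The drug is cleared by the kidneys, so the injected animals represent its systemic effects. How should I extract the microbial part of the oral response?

Your systemic reference received weeks of intraperitoneal antibiotic, which may affect gut bacteria despite renal clearance. Vancomycin given this way can lower secondary bile acids and hippurate, although other drugs need their own verification.

Measure drug and microbiota in the injected animals' stool. Contrast each route with its vehicle, then cluster the resulting t-values. If the routes resemble each other and several secondary bile acids repeatedly drop, avoid subtraction, which could shrink the microbial estimate. Increased taurine-conjugated primary bile acids indicate gut exposure more selectively than falling hippurate, but unchanged levels cannot exclude it.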